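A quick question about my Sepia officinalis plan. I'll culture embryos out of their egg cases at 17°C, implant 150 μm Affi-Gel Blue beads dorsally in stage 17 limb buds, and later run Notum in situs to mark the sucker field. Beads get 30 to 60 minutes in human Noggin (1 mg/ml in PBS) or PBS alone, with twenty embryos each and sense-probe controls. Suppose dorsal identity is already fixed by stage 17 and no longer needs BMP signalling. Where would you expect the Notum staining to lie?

Let me start with what the bead can do. Noggin binds BMP ligands outside the cell and keeps them from their receptors, so a dorsal bead should lower BMP signalling in the tissue around it. The suckers form on the ventral, or oral, face of the arm, and Notum is your marker for that territory. If dorsal cells still needed BMP to hold off the sucker programme, blocking it would let Notum appear dorsally near the bead.

In your scenario, though, that decision has already been made by stage 17. The bead goes in after the cells have stopped depending on the signal, so even a complete local block would leave them dorsal. The ventral cells have no reason to change either, since their sucker programme would not be relying on the dorsal BMP you are removing.

I did wonder about the bead itself, because 150 µm is large for an early bud and could dent or displace the tissue. But that would alter the outline more than which face expresses Notum, and your PBS embryos get the same bead, wound and culture conditions, so it would not create a difference between the groups.

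I would therefore expect Notum staining to stay in the normal ventral sucker field, looking much the same with Noggin as with PBS, with no dorsal expansion or patch around the bead and with blank sense controls.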